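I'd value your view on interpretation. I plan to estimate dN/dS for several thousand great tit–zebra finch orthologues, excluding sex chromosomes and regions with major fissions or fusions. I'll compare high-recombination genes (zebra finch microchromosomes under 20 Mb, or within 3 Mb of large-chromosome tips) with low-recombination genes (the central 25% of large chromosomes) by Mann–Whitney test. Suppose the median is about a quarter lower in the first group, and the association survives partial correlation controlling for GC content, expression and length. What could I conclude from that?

A gene experiences its position one meiosis at a time. On a microchromosome or near a tip, frequent crossovers separate its new mutations from their neighbours, letting selection act on each more independently. In a large chromosome's centre, they remain linked for many generations.

Position could misclassify some genes, or a gene could have changed surroundings while its substitutions accumulated. However, the zebra finch contrast between tips and centres is very large, bird karyotypes are stable, and major fissions and fusions are excluded. Remaining mistakes, including those from inversions, would mostly dilute a difference. They are unlikely to create one.

A frequently recombining gene also experiences GC-biased conversion and possibly more mutation. With dN unchanged, dS would have to rise by a third to explain the result. Extra mutation raises both rates, and persistence after controlling for GC makes conversion an unlikely full explanation, although dN and dS are worth reporting separately.

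The result would support the conclusion that proteins in high-recombination regions have lower dN/dS, beyond what GC content, expression and length explain. The likeliest reading is more efficient removal of mildly harmful mutations where linkage is weaker. It remains an association and does not measure adaptive evolution.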